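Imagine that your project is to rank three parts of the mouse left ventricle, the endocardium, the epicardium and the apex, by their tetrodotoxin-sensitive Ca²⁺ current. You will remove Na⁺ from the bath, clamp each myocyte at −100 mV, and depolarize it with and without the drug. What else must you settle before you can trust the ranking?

You must settle what goes in the electrode. Most of you would reach for cesium, but here cesium streams outward through the sodium channels. Does subtraction get rid of it? No, because tetrodotoxin blocks it too. You are left with two opposing currents added together, and in apical cells the calcium disappears from view. Potassium escapes the same way. N-methyl-D-glucamine, or NMDG⁺, cannot get through, and we know it makes the inward current visible in apex at room temperature. So replace cesium with NMDG⁺, and give all three regions exactly the same solutions.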